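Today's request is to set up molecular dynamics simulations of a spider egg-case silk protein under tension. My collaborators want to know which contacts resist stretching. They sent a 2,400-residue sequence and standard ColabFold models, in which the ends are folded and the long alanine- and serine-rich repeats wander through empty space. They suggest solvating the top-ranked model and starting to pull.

Whatever contacts I find will depend on the starting fold, and a short simulation won't repair a wrong one. So why are these repeats extended? They could be disordered, or MMseqs2 could have given AlphaFold2 almost nothing for them. I'll tally non-gap sequences by column before spending any cluster time.

Nearly empty columns mean I need Jackhmmer, which can find vastly more repeat matches. I'll split the chain into unmasked pieces under about 1,000 residues without cutting domains, search UniRef90, small BFD and MGnify, and combine the hits. Coverage of 50% and identity of 20% are my provisional minimums. After verifying that the repeats gained depth, I'll build five Amber-relaxed models using eight ensemble passes, a separate setting from recycles.

A topology shared across runs and repeat domains becomes a candidate starting structure. Support for this approach is slim, and AlphaFold2 sometimes invents solenoids, so I'll request fibre diffraction or NMR data. At low pLDDT, I cannot promise individual contacts. My report must show both searches.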